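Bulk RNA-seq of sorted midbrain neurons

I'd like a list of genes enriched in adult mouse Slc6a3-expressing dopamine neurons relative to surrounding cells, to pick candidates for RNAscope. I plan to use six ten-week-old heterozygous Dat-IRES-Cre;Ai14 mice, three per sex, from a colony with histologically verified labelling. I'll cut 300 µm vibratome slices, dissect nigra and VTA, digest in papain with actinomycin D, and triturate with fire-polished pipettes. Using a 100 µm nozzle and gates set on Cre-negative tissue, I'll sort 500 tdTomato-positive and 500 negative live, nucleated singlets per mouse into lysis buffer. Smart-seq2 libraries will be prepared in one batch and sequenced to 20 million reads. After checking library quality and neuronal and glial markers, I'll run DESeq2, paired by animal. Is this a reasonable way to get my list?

Sorting is easiest with round, robust cells that naturally live in suspension, whereas adult dopamine neurons lose long processes during dissociation and many die. That could reduce yield and favour hardier subtypes. However, slicing, papain, polished pipettes and a wide nozzle suit fragile neurons, and 500 cells is a small share of the roughly twenty thousand available per mouse. Losing transcripts from distant processes matters little when you will examine cell bodies by RNAscope.

Uneven survival also means that the negative fraction will probably be richer in glia than the intact tissue. Some general neuronal genes will therefore appear enriched alongside dopamine markers. This would undermine a claim of specificity against neighbouring neurons, but you are asking for candidates enriched over surrounding cells. Your marker checks will show what the comparison contains, and RNAscope will establish where each candidate is expressed.

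Fluorescent fragments could be mistaken for neurons or stick to other cells. Selecting live, nucleated singlets removes much of that material, and substantial carryover would show up as glial markers in the positive libraries. Ai14 records past Cre activity rather than present Slc6a3 expression, but verified labelling and a local dissection make that a minor concern. The knock-in can modestly lower transporter expression, although heterozygotes should retain their dopamine identity.

Dissociation can induce stress genes differently in neurons and glia, which actinomycin D largely prevents. The larger neurons will also contain more RNA per cell, so your fold changes will describe relative transcript abundance, which is suitable for ranking probes. Five hundred cells is ample for Smart-seq2 in either fraction, and pairing by animal matches how the samples arise.

I would go ahead as planned. The main remaining risk is that some broadly neuronal genes will rank highly while markers of fragile subtypes are underrepresented, and neither defeats a screen followed by spatial validation. I am fairly confident that you will get a useful candidate list.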